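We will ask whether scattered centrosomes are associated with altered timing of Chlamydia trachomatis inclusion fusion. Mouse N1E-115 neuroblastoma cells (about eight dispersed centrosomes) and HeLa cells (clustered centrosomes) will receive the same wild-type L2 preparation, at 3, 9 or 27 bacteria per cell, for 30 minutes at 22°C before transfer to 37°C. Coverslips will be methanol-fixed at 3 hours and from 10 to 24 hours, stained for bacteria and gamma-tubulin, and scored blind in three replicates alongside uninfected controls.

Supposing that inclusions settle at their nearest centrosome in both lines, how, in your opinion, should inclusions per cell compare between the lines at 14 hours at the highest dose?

N1E-115 cells should have more inclusions per cell at 14 hours, probably a few, while most HeLa cells should be at or near one.

At 27 bacteria per cell, both lines should start with several inclusions, which travel along microtubules towards centrosomes. Clustered centrosomes bring them together, ready to fuse as IncA accumulates from roughly 10 hours. Dispersed centrosomes collect them at separate sites, delaying fusion until growth or movement brings them into contact.

Poorer uptake by N1E-115 could lower its count, but erasing the difference would require entry to fall to about one bacterium per infected cell. That is unlikely at this dose, and the 3-hour coverslips would reveal it.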